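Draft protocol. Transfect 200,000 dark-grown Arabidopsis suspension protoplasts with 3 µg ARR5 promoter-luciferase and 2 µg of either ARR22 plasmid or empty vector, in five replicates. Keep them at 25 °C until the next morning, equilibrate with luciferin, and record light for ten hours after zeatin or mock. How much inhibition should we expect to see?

Comments. The readout has hours to accumulate before the stimulus, and the response depends on whatever signalling proteins the cells already have. A high starting level and a limited rise leave little for any inhibitor to subtract.

Expect bright wells with barely separated curves, making ARR22 look ineffective. The overnight rest hides most induction, probably behind stored luciferase, and equilibration should not be relied on to restore it. Even with an early start, this reporter alone may gain under ten percent, apparently because B-type regulators are scarce. Make these changes:

1. Add 1 µg ARR2 plasmid to both mixtures, keeping total DNA equal.
2. Six hours after transfection, split each sample, add 200 µM D-luciferin and begin reading.
3. At hour seven, add 1 µM trans-zeatin or mock, and read until hour seventeen.
4. Compare zeatin-minus-mock areas. ARR22 should now block a large rise.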